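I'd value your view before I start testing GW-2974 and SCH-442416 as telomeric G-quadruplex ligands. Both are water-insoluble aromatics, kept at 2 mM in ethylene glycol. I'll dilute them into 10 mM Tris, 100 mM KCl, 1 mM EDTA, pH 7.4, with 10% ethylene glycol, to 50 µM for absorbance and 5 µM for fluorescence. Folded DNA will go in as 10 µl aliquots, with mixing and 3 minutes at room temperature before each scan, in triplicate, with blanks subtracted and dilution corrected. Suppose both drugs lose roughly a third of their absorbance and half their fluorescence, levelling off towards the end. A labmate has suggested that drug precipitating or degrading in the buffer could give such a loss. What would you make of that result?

Let's put the two explanations side by side. If an aromatic drug stacks on a quadruplex, we expect reduced absorbance, often quenched fluorescence, and a plateau as the free drug is used up. Losses of a third and a half are reasonable for that. But insoluble compounds can also drift out of solution, and a buffer blank would not correct for it.

So we ask what precipitation would need to do. If it levelled off after removing a third of a 50 µM solution, roughly 33 µM would remain dissolved. The 5 µM sample would then be well below saturation, yet it loses half its signal. Conversely, solubility low enough to remove half at 5 µM should remove most of the drug at 50 µM. Suspended particles and wall adsorption can blur that arithmetic, but we would need them to give similar results for two different compounds, despite the cosolvent. Degradation is less convincing still, since a third to a half of each drug would have to disappear within about an hour at neutral pH and room temperature, with the reaction then stopping.

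We should also consider whether the added DNA absorbs the excitation light. Halving the fluorescence would take roughly 0.6 extra absorbance units in a standard cuvette. That is possible near 260 nm, where a correction would be needed, but negligible above about 310 nm, and it would not naturally explain a plateau or the absorbance loss.

We would therefore read the result as both drugs binding the folded DNA, with saturation towards the end. Precipitation or degradation is unlikely to be the main cause. One mock titration with buffer aliquots on the same schedule would answer your labmate, and we expect an essentially steady corrected signal. Binding mode and selectivity over duplex DNA would need separate experiments.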